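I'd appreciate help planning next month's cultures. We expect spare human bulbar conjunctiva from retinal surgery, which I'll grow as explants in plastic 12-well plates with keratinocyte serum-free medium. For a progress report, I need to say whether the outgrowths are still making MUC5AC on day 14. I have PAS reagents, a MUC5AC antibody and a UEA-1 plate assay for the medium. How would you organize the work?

Blot for full-size MUC5AC, comparing every outgrowth with fresh cells from the same patient. Your present assays would give false reassurance. Cultures grown this way remain PAS-positive and antibody-positive on day 14 and still shed lectin-reactive mucin, but their lysates are nearly devoid of full-size MUC5AC and the mRNA is no longer detectable.

On the day of surgery, hold back part of each specimen and release its epithelial cells with dispase. Freeze lysate and RNA straight away. Plate the rest in enough wells for protein, RNA and microscopy.

On days 7 and 14, collect medium after the same interval since feeding, lyse the cells and measure total protein. Extract RNA from sister wells and fix others.

For the blot, put 12 µg of reduced lysate in each lane of a 3–8% Tris-acetate gel, keeping a patient's three samples together. Measure the MUC5AC smear centered near 500 kDa per microgram, and express it as a percentage of the fresh lane. If that region is almost blank, resist switching to a smaller band or to MUC2 or MUC6. None of them tracks its falling transcript dependably.

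Back up the blot with MUC5AC RT-qPCR against the fresh RNA, using CYC1, ATP5B, RPL13A and TOP1 as reference genes. Expect to lose about three orders of magnitude in roughly a week.

Use your UEA-1 assay on lysate and medium separately, dividing each by total protein. Released mucin can exceed stored mucin while both are dropping, and neither reading proves MUC5AC synthesis. Use the micrographs to illustrate the location and form of positive cells.

Put the actual percentages in your report, as there is no validated passing level. If the large smear is nearly gone, write that the outgrowths retained staining but did not sustain MUC5AC production.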